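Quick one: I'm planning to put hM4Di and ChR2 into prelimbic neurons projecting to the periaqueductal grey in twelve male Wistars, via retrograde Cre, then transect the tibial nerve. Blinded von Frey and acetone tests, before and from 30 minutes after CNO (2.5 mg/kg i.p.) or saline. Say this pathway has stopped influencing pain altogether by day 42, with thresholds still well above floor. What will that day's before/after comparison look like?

If the pathway no longer influences pain, silencing it does nothing, and ChR2 is idle without light. So we need to ask what else could move the readings.

First we have CNO's conversion to clozapine, which acts on native receptors. A 400 g rat gets 1 mg of CNO. If roughly a few percent converts, we have something like 0.05 to 0.1 mg/kg of clozapine. Beside that, we put the roughly 1 mg/kg or more generally needed for clear sedation or blunted withdrawal. We are about tenfold short, so a substantial threshold shift is unlikely, even as clozapine builds during testing. CNO itself is much weaker at those receptors.

Next we check timing and range. Silencing develops over roughly 15 to 30 minutes and lasts a couple of hours, which covers a session of perhaps half an hour. Thresholds are above floor, so worsening would be visible. Repeated testing may cause slight drift, but saline captures that.

We should therefore see essentially unchanged von Frey thresholds and acetone responses after CNO on day 42, with any small before/after difference resembling saline. Whatever hypersensitivity the nerve injury has produced will remain in both readings.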